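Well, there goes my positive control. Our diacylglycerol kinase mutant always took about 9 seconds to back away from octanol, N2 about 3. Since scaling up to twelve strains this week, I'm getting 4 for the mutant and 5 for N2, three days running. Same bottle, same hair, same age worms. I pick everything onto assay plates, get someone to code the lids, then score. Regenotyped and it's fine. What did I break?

Probably the timing. Picking twelve strains up front leaves worms off food much longer, which changes octanol responses and could both slow N2 and erase the mutant's defect. Some RGS mutants even go from defective to hypersensitive, probably as excess ASH signalling subsides. Your kinase also restrains signalling, so it might behave similarly.

- Have the culture plates coded first, then stagger transfers so each plate gets your original wait, typically 10 to 20 minutes.
- To confirm, test just N2 and the mutant, blind, with fresh worms at 10, 30, 45 and 60 minutes, extending to your longest wait this week. Recovering 9 versus 3 seconds only at short waits settles it.
- If all waits work, check the decoding and whether the octanol fades over long sessions. Redip for every worm and keep the tube capped.
- If none works, try fresh octanol and match your old plate dryness.

Run the twelve in small blocks, with both controls in each. Give any lacking signalling inhibitors the time course too, since genotypes can switch at different times.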